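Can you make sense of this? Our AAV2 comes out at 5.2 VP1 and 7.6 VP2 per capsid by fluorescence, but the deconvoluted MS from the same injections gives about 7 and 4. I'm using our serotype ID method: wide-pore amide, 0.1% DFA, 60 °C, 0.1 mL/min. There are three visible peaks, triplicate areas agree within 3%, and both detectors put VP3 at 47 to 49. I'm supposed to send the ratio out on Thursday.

My best bet is that VP1 and VP2 overlap at 60 °C. Heat weakens HILIC retention and runs this AAV2 pair together, so some VP1 fluorescence is counted as VP2, while MS still distinguishes them by mass. That can reverse their ranking despite three visible peaks and tight replicates, leaving VP3 about right.

Rerun at 25 °C, allowing for later elution and checking recovery and carryover. A deeper valley, with VP1 rising and VP2 falling at a nearly constant sum, indicates overlap. A shallower gradient may also help.

Meanwhile, rule out swapped labels, as the usual order is VP3, VP1, then VP2. Deconvolute each peak separately, allowing for the delay between detectors, and look for about 82 kDa for VP1, 66.5 kDa for VP2 and 60 kDa for VP3. Look for VP1 beneath VP2, and for VP3 variants or fragments beneath both, and check the baselines.

Also check whether the fluorescence was corrected for response, since VP1 has more tryptophans than the other two. Divide each area by its tryptophan count and renormalise to 60. This lowers VP1:VP2 by about 20% but cannot repair overlap. Some disagreement will remain because MS intensities depend on ionisation and deconvolution settings.

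For Thursday, report the corrected fluorescence ratio from the cool run as an estimate, with identities confirmed by MS and the temperature and calculation stated. If you can't rerun or overlap persists, run CE-SDS or report VP1 and VP2 together, with the MS split marked provisional. Should the ratio change, check earlier ratios from that method too. It remains fine for serotype ID by mass.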